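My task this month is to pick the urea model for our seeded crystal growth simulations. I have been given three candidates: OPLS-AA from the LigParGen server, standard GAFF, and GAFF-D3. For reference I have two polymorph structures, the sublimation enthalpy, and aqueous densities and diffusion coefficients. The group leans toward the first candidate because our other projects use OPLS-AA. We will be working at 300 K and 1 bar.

The customary route is to minimize each crystal and compare cell lengths and cohesive energy, but a model can pass both without sustaining a crystal. I should expect exactly that from LigParGen urea, which collapses into a dense amorphous solid within nanoseconds. Its charges are calculated per molecule, so our experience with tabulated OPLS-AA doesn't transfer. Their excessive strength is the likely culprit, although the evidence rests on short runs that don't isolate the charges. I'll check the behavior myself.

First, I'll add tabulated OPLS-AA as a fourth candidate and compare its oxygen, nitrogen and hydrogen charges with the server's, looking for much wider gaps between bonding partners.

Second comes the test that decides most. Each model gets a periodic 5 × 5 × 5 supercell and no less than 10 ns at our working conditions, with all three lengths free to change separately.

Third, I'll view the trajectories. The two equivalent axes should wander around one average. If they stay apart while order remains, the crystal is distorted. If order vanishes, I have a melt when molecules move and an amorphous solid when they neither travel nor turn. I won't reject an intact lattice merely for being 10 to 20% too dense.

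Fourth, for ordered systems only, I'll take mean potential energies and compute E(crystal)/N − E(isolated molecule), where N counts molecules, then set its magnitude against the sublimation enthalpy.

Fifth, I'll rerun from the other polymorph and with added heat, in case a structure is simply trapped. Standard GAFF may slightly prefer a high-pressure form, a much milder fault than losing crystallinity. Superheating means these runs give no melting point.

Last, with the water model held constant, I'll cover dilute to supersaturated solutions, checking density, radial distribution functions and diffusion, taken as the mean-square displacement slope divided by six. Dense, slow solutions would suggest overbinding. I'll choose a model that passes here and keeps the real packing, most likely tabulated OPLS-AA or GAFF-D3.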